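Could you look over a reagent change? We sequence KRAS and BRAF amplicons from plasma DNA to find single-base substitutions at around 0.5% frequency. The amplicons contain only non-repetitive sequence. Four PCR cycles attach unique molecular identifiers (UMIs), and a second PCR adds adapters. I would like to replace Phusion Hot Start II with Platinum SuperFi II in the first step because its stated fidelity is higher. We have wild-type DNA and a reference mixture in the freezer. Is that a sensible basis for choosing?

Yes, fidelity is the right guide for this assay. It would be a poor guide if you were measuring the lengths of short tandem repeats. There, strands can slip and realign by a whole repeat unit, and even two proofreading enzymes with DNA-binding domains can differ about twofold in the resulting stutter. Your amplicons have no repeats to slip along. The polymerase error that could imitate your variants is a base substitution, which is what fidelity describes.

Go ahead with SuperFi II and verify it as you would any new reagent.

1. Use its own buffer, confirm the annealing temperature, and leave the adapter PCR as it is.
2. Run the wild-type DNA, the reference mixture and a no-template control at your normal input.
3. Check that on-target reads and UMI family counts are sufficient for a 0.5% variant.
4. Build consensus reads and divide non-reference calls by total calls at each position in the wild-type sample.

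Adopt the enzyme if that background meets your existing limit and the reference variants appear at their expected frequencies.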